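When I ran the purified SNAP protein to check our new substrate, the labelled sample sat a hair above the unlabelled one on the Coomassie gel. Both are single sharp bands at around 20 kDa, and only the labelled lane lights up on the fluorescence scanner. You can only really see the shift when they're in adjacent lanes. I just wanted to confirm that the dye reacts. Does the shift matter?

No, that small shift is expected, and your substrate works. SNAP attaches the dye-bearing part of the substrate covalently to itself, typically adding around 0.5 to 1 kDa, which can be just visible on a 20 kDa protein. The dye can also affect migration, so don't read an exact mass from it.

Fluorescence that stays with the band through a denaturing gel is the confirmation you wanted. Since the whole band moved without leaving a doublet, the reaction probably went close to completion too.

You can go ahead and use it. Keep some labelled protein frozen in the dark, as it makes a handy positive control for later gels, and scan those before staining because Coomassie can quench fluorescence.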